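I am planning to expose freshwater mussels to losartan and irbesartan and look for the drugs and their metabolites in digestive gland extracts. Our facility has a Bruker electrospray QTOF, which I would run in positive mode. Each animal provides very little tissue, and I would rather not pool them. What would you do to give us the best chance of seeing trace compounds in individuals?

The natural first move is to keep 0.1% formic acid and concentrate the extract, but that concentrates matrix too. Test the additive first. On at least one Agilent 6495 with Jet Stream, 1 mM ammonium fluoride instead makes most sartans' [M+H]+ signals around ten times larger. Only a comparison will tell for your QTOF and metabolites.

Add available standards to mussel extract at 5–10 ng/mL. Run triplicate 2 µL injections per additive under otherwise matching conditions, flushing between. Choose fluoride if your least detectable targets improve in signal-to-noise, and stay with formic acid if they don't.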